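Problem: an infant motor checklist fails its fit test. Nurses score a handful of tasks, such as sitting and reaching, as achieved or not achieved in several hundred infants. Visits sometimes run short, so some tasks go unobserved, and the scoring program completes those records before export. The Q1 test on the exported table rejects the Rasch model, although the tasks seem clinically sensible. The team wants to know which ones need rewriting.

Likely cause: the program may be assigning whichever outcome is more probable for that infant and task. Assigned outcomes then follow mechanically from the observed ones, and fitting the model afresh does not undo this. Once a fifth or more of the entries are assigned, a sound checklist can fail much or most of the time, even if tasks were missed by pure chance.

Remedy:

1. Recover the original records and mark every unobserved task as missing.
2. Fit all observed outcomes by marginal maximum likelihood, obtain scalability H from pairwise tables, and rerun Q1. This is the main repair. Expect nearly unbiased parameters, lower reliability, and false rejection only moderately above nominal.
3. If a completed table is essential, estimate ability θ and difficulty δ, and randomly assign "achieved" with probability p = 1/(1 + exp(δ − θ)). Do this only for infants observed on more than half the tasks, leaving other records as they stand. Quote difficulties from step 2, since draws can still alter their spread.
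4. Test fit again in fully assessed infants. Be wary of their parameter estimates, because mean ability will be too high if less able infants miss more tasks. Your records cannot exclude that possibility.
5. Generate many datasets from the fitted model. Remove outcomes at your actual rates, once randomly and once preferentially at low ability, then repeat the entire analysis. Compare rejection rate, H, reliability, latent variance and difficulty spread before and after removal. Only then consider changing a task.

Cautions: filling with an infant's rounded average may satisfy Q1 while exaggerating variance, H and reliability. Draws from logistic regressions on the other tasks can still cause excess rejection. If missingness depends on ability and is well above 10%, trust none of these approaches on every index. The evidence is narrow and does not cover multiple imputation, longer checklists, graded scores or other fit tests, so use step 5 to check your own case.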